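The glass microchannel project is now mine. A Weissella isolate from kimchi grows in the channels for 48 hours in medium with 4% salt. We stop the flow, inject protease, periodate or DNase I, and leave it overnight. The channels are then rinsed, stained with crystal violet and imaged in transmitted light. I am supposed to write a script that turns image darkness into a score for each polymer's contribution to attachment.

The camera measures bound dye, just as a plate reader would. A score that only allows losses would therefore mislead me. Protease or periodate could darken a channel, perhaps because the cells loosen, stay on the glass and take up more stain. DNase might be the only treatment that lightens it. DNA can still be structural in a two-day-old lactic acid bacterial film, and salt in the stagnant medium is insufficient reason to write the enzyme off.

I'll fix the illumination and convert each pixel to absorbance as −log10(I/I0), where I is its intensity and I0 comes from a clear channel. After averaging over the channel, I'll subtract the matching stained, cell-free blank and divide by the similarly corrected control. That control must contain the whole reagent buffer, detergent included.

The script will keep ratios above one and flag them for attached cell counts in parallel channels. Darkening without extra cells would suggest altered dye binding, whereas a DNase ratio below one would support a role for DNA. These expectations rest on little evidence, so I'll test both directions.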